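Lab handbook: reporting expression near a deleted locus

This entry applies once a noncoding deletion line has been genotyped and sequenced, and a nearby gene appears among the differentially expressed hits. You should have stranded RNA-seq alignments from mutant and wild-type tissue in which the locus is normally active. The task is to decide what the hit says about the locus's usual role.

1. Plot each strand's unique coverage through both neighbors in both genotypes, magnifying weak signal, because count tables conceal intergenic transcription.

2. Mark wild-type RNAs that start outside the deletion and end inside it, because unannotated promoters can survive while their terminators are lost.

3. Trace these RNAs in the mutant, even toward divergent genes, because sense extensions can inflate counts and antisense extensions may reduce expression.

4. If one enters the neighbor, report an allele effect with normal function unresolved, because mutant-only RNA can mimic lost regulation.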